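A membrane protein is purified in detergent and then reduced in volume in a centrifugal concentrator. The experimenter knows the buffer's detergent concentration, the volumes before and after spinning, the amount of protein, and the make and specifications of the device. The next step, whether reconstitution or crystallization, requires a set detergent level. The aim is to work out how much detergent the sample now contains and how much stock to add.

Let the volume fall n-fold from a starting free concentration C₀. If detergent leaves as readily as water, its concentration stays at C₀. If none leaves, it rises by (n − 1)C₀. Call the fraction of this rise actually achieved cf. Then:

C = C₀[1 + cf(n − 1)].

Comparing micelle mass with the cutoff cannot supply cf, which varies with device and starting concentration. For DDM near 0.5 mM, concentrated four- to fivefold, expect about zero on 50 kDa Vivaspin polyethersulfone, but about 0.6 on its 30 kDa version or on 50 kDa Amicon cellulose. The wrong choice shifts C roughly threefold.

These values have little replication, so spin matching buffer, check that feed balances retentate plus filtrate, and calculate cf = (C − C₀)/[(n − 1)C₀]. Assay protein-rich or lipid-rich samples directly, since they may retain more.

The amount present, A, is C times the retentate volume plus bound detergent, usually under two grams per gram of protein. Adding volume v of stock S to volume V reaches target T when A + Sv = T(V + v). Hence v = (TV − A)/(S − T).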